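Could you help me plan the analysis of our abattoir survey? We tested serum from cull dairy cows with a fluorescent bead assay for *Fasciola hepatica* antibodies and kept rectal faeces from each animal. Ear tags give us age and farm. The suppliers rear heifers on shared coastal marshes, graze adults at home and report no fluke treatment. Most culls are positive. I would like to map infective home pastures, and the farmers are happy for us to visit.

Mapping positives would risk blaming home pastures for marsh infections. Without treatment, a few surviving flukes can apparently keep many cows seropositive for years, whichever assay you use.

Plot fluorescence against age within farms, adding younger animals, and test your faeces. Waning, modest signals with scant eggs suggest survivors from rearing. Persistently high signals, strong coproantigen and several shedders suggest new infections. These patterns are unvalidated for your assay, so identify seronegative cows before turnout and rebleed them at housing. Map a pasture as infective when they convert and other exposures, including dry-cow grazing, are ruled out.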